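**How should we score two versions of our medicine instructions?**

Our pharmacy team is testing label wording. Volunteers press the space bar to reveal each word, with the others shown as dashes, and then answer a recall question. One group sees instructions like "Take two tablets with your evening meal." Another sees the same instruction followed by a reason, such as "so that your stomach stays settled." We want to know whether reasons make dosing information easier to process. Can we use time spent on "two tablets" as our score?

**Best answer**

First, make the versions equally long. Give the comparison instructions a natural ending that offers no reason, matched in word count and approximate width, and randomize volunteers between versions. Use the same recall questions and number of trials.

With this display, simply extending a sentence can lower reading times on its unchanged words by roughly 25%. That can happen before readers reach the extension, and while their recall gets worse. Your current score could therefore favor a label merely because it is longer. Readers may see more dashes and allow less time per word, although that explanation is untested.

With matched labels, model the dose words as log(RT) ~ wording + (1 | volunteer) + (1 | instruction), adding supported random slopes. Code the comparison ending −0.5 and the reason +0.5. The wording coefficient b gives a percentage change of 100 × (exp(b) − 1). Examine dose recall too before calling anything easier.

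The size of the speedup is not established for medicine labels. You can check it by keeping the bare instructions as a third randomized group.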